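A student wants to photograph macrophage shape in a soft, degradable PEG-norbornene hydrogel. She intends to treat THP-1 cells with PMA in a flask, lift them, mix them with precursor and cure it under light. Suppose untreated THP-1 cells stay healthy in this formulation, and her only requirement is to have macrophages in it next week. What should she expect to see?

**What should she change first?** She should embed monocytes, then differentiate them with 200 nM PMA for 72 hours. Cells handled this way can stay highly viable for a week and gain macrophage markers.

**What could her original plan give?** It could leave few live cells. Macrophages made on plastic can fare badly in a photocured PEG gel that suits their monocyte precursors.

**Is that loss certain?** No, its size isn't established and labs' results differ. She should embed first and verify survival with her own live/dead stain.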